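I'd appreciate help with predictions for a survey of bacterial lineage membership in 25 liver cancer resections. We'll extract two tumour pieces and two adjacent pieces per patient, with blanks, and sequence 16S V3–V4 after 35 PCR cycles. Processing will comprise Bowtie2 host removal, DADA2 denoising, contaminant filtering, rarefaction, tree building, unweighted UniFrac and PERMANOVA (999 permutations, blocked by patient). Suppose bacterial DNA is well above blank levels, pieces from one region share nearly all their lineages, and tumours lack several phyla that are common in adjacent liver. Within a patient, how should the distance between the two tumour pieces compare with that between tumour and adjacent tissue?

Unweighted UniFrac places the lineages from two samples on a tree and measures the fraction of their total branch length that belongs to only one sample. Two tumour pieces sharing nearly all their lineages leave very little unshared branch length. A tumour piece and an adjacent piece differ by several whole phyla, so the deep branches leading to those phyla, and all the branches within them, count as unshared.

Might the contrast depend on choosing this metric? That would be a concern if it rested on a few rare, erratically detected variants, or if your question were about abundance. Here the question is lineage membership, which is what unweighted UniFrac measures, and the missing phyla are common in adjacent liver, so they will survive any sensible rarefaction. Jaccard, Bray–Curtis or weighted UniFrac would give different numbers, but losing common phyla pushes all of them in the same direction. The agreement between pieces and the signal well above blanks also mean that sporadic detection contributes little.

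If the same phyla are missing across patients, your PERMANOVA blocked by patient should detect a tissue effect, with 0.001 being the smallest P value available from 999 permutations. Within a patient, expect the distance between the two tumour pieces to be small, and the distance from either one to adjacent tissue to be clearly larger.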